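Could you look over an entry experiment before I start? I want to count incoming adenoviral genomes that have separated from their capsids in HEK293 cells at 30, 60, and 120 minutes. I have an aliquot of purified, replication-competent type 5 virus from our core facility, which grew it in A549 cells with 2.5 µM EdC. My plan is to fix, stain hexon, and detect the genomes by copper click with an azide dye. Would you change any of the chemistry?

Keep your chemistry. EdC causes trouble when adenoviral DNA has to acquire the label while replicating in HEK293 or HER911 cells. Your genomes were made in A549 cells, where EdC works, and the label is already part of the DNA. Entering a HEK293 cell does not change that.

Bind the virus to the cells in the cold, wash, and warm them to start entry together. At each time point, fix, quench, and permeabilize. Immunostain hexon, run your usual copper-catalyzed azide reaction with freshly prepared ascorbate, and counterstain the nuclei. There is no need to add EdC to these cultures.

Process uninfected cells and, if available, cells given unlabeled virus in the same way, and use them to set one spot threshold for the whole series. Include a sample fixed before warming. It should show few genome spots, because intact capsids largely shield DNA from the azide dye.

Collect confocal stacks and count genome spots with and without overlapping hexon in each cell. Use the same stock throughout, since some particles may be unlabeled, and compare the capsid-free counts over time.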